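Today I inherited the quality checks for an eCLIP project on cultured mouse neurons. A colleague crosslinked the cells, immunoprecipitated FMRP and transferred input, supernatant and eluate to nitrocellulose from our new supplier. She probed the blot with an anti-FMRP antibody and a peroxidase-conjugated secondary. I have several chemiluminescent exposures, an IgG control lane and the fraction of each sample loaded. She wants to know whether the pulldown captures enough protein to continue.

A CLIP blot on a new membrane makes me ask what produces the light. When the label is on RNA, some signal can come from non-crosslinked RNA that the nitrocellulose retains, in amounts that vary by product. Reading that image as crosslinked yield would call for a matched sample without UV.

Here the light comes from an antibody recognizing FMRP. Any retained RNA is unlabelled and invisible, and the question concerns protein recovery. I can read this as an ordinary western, with no extra unirradiated sample or membrane comparison.

I'll choose an exposure where the bands are unsaturated, confirm the expected size and subtract local background. Then I'll divide each intensity by the fraction of that sample loaded. Corrected eluate divided by corrected input gives the approximate recovery, and depletion from the supernatant provides a cross-check. If the eluate has a clear FMRP band that the IgG lane lacks, and recovery is in our usual working range, I'll tell her to continue.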